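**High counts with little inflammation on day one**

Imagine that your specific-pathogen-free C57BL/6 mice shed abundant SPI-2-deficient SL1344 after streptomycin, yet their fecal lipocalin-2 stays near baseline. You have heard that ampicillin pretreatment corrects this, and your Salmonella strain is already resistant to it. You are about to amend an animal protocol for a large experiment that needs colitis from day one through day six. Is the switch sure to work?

**What to expect.** For the first four days, you can plan on it. In this combination of mouse and strain, ampicillin produces early, sustained colitis where streptomycin can give dense colonization with little response. Day-one lipocalin-2 is about 100-fold higher, though your facility's microbiota may shift that margin. Cecal pathology is stronger, and colonization holds more steadily through day four. Inflammation on day six cannot be promised.

**What to change.** Replace streptomycin in all groups with a single oral gavage of ampicillin sodium salt, 20 mg in 50 µL sterile water. Wait 24 hours, take a baseline fecal sample, and administer 5 × 10^7 CFU by the same route.

**How to confirm it.** Measure lipocalin-2 as well as bacterial load on day one. It should rise from a low baseline to roughly 10,000 ng/g, clearing the 200 ng/g working threshold easily, with loads near 10^9 CFU/g.

**How to proceed.** Amend the protocol to ampicillin, include a six-day pilot in a few mice, and scale up if their inflammation lasts.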